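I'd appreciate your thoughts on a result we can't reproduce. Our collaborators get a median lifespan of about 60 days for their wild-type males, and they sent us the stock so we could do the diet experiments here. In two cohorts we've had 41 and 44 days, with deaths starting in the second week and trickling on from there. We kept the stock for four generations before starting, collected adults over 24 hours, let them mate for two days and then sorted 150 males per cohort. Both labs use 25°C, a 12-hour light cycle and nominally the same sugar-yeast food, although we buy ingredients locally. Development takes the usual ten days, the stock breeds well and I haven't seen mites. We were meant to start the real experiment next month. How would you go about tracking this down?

I'd suspect the food first, together with how it's handled. Deaths trickling from the second week suggest an ongoing hazard, such as sticky or drying food or bacterial growth, and normal development doesn't show that a diet suits ageing adults. Nominally identical recipes can differ a lot in yeast type, agar strength, preservatives and cooking time.

The most useful experiment is a food swap. Get their ready-made vials and split one cohort between their food and yours, with about ten vials of 15 males each, flipped three times a week. Ideally, have them do the same with your food. If lifespan follows the food, order their yeast and agar and copy their cooking method. If both foods do badly only in your lab, look at handling and environment. You needn't wait for medians, since survival at three to four weeks should show whether the early deaths have gone.

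While that's being arranged, watch each other cook and flip over a video call. Compare transfer frequency, larval and adult density, CO2 time and whether vials lie on their sides. Put a logger on your actual shelf, because running two degrees warm shortens life considerably, and aim for about 60% humidity. Look at the dead flies too. Bodies stuck in the food call for a drier surface and horizontal vials, shrinking food calls for more humidity, and slime calls for fresher vials and a preservative check.

If those match, infection is next. Bleach embryos, let the line recover for two generations, and compare it with untreated flies and a fresh shipment, which also checks for a change in the stock. I'd request those flies and start the bleaching now so the fallback is ready.

I'd hold the main experiment until you see roughly 90% survival or better at day 25 to 30, even if that costs a few weeks. Once it works, buy enough of one yeast lot for the entire study.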